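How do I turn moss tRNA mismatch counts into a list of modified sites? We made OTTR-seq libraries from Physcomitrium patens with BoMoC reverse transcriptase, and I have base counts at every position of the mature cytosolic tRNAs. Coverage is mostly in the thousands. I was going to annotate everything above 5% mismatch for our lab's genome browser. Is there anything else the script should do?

**Best answer:** Give G and C a higher cutoff. In archaeal libraries made this way, apparently unmodified G and C positions often exceed 5%, so your rule could annotate plenty of noise. Statistics alone won't rescue it. Background differs among sites, and at your depth the noisier ones pass even a base-specific test.

For each reference base, take the 75th percentile of its mismatch rates as t. With k mismatches in n reads, compute p = BetaCDF(t; k + 1, n − k + 1), then apply Benjamini–Hochberg adjustment. Your high-confidence track needs adjusted p < 0.05 and a rate **above 10% for G/C or above 5% for A/U**. Put weaker significant sites on a moderate-confidence track, since some will be real. Screen both tracks for recurring artifacts in short repeats and beside strong modifications.

Those numbers are empirical archaeal values with no independently measured error rate, so recalibrate for moss. Plot each base's rates on a log scale, marking known modifications, and raise any cutoff that much of the background crosses.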